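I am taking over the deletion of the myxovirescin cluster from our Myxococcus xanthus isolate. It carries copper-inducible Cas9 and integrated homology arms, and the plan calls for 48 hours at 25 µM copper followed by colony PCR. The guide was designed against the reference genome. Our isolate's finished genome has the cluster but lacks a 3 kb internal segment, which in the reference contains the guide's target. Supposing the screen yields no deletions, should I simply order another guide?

A deletion colony arises when the guide leads Cas9 to its target, Cas9 cuts, and a cell that has recombined through the homology arms survives without the cluster. An empty screen means that something in that chain fell short.

If the target were present, I would hold off on ordering. At this cluster, some guides that fail under mild induction give roughly 1–2% deletions after about 4 hours at 200 µM copper, although that figure rests on very few colonies. Those guides probably just need more Cas9, and I would try that pulse and screen a few hundred colonies first.

But this target lies in the segment our isolate lacks. No amount of Cas9 can cut a site that isn't there, so I have no reason to vary the copper, or even to run this screen.

I'll pick a new spacer from our own assembly, check that its target and PAM lie between the arms, and confirm that both arms match the isolate. Then I'll induce for 48 hours at 25 µM, as planned.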